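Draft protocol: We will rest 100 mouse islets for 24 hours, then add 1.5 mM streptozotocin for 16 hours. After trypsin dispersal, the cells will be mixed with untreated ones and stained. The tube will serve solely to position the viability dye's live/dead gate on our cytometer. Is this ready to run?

Comments: A targeted agent is being used at high strength, where general damage can pass for a specific effect. Likewise, a vector that kills nerve pathways can mimic protein spread, possibly by escaping from dying terminals. Such errors need a claim about specificity, however. Non-beta cells will die here, but a dead cell of either type takes up the dye.

Although 1 mM selectively depletes beta cells over 16 hours, 1.5 mM kills nearly all islet cells, which suits your purpose. Go ahead.

1. Dissolve the streptozotocin just before use.
2. Pool the dispersed islets with their medium, which holds shed dead cells.
3. Add the untreated cells, stain, and set the gate between the two populations.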